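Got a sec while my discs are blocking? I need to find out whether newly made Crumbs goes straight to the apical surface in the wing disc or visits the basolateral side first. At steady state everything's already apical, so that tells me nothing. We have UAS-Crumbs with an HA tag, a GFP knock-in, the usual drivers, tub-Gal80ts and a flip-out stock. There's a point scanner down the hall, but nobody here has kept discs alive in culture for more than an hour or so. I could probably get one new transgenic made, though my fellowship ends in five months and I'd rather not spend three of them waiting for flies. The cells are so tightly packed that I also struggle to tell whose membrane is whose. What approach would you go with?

I'd fix a time course after a brief Gal80ts release, which needs no culture or new transgenic. Two hours can switch on scattered single cells while new protein is still in the ER, and unlabelled neighbours show whose membrane is whose.

1. Combine hh-GAL4, Gal80ts and UAS-Crumbs-HA at 18 °C.
2. Shift to 29 °C for 2 hours. Calibrate for Crumbs, shortening the pulse if labelled cells merge and lengthening it if none appear.
3. Return to 18 °C and fix at 0, 1, 2 and 4 hours, then every 30 minutes around surface arrival.
4. Take full-height z-stacks with Dlg and knock-in GFP as landmarks, and Calnexin to identify ER. Score the faintest cells, because excess Crumbs spills basolaterally.

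If labelling isn't sparse, use flip-out GAL4 with Gal80ts (about 8 minutes at 37 °C, then two days at 18 °C before the pulse).

Lateral signal preceding apical suggests an indirect route, but apical-only signal could hide a brief visit. If HA is extracellular, test that by bathing intact live discs in anti-HA for 30 minutes, since transcytosis should carry it apically. Otherwise, try trapping Crumbs by briefly blocking endocytosis with shibire-ts.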